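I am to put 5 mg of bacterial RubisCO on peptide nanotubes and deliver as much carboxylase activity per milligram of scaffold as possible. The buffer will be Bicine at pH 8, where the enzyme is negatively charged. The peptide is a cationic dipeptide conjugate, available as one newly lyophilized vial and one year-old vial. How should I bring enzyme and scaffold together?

A charge mismatch would be the obvious fear, but these partners are oppositely charged at my working pH.

What needs more thought is that my support arrives as a precursor. Anything added before a self-assembling material has finished forming is bathed in its subunits, which may act on a protein quite differently from the final surface. The dose depends on how far assembly has already gone.

For RubisCO, these monomers are inhibitory, while the isolated tubes are nearly harmless. Tubes can also form in stored powder. If I dissolved each vial straight into enzyme, the old one might win just by containing less monomer, and I would wrongly call the new synthesis faulty. Aging is too erratic to use as a method.

So I will finish assembly and clear away the leftover monomer before the enzyme goes in. Each vial gets made up separately at 15 mM, sonicated briefly, and left for three days at room temperature. After an hour at about 400,000 g and 4 °C, I will discard the liquid and resuspend the tubes in fresh buffer. With scaffold at 0.8 mg/mL, I will titrate RubisCO up to 1 mg/mL, incubate for 16–20 hours at 4 °C, and collect the loaded tubes.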